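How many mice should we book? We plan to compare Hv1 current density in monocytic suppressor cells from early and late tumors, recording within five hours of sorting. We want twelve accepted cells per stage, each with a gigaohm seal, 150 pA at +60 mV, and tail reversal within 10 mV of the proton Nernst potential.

Your mouse count depends on yield, and your yield depends on a minimum signal size. Any such floor removes weak true cases before they are examined. In metabolite mass spectrometry, a default intensity filter can keep the main ions while deleting the faint companions needed to assign their masses.

Your faint cases may be most of the population. You would use extra mice to collect unusually large currents, inflating both means and possibly hiding a difference between stages.

These cells often give under 100 pA at best, too little for dependable tail reversal, and seem to tolerate repeated long steps poorly. Drop both current criteria before booking. Use two-second ramps from −60 to +150 mV, subtract a line fitted to each sweep between −60 and −30 mV, and read near +145 mV. Accept stable cells whose current clearly exceeds subtraction error and shrinks reversibly in acidic bath, then confirm with 200 µM ClGBI. Pilot this at both stages, and calculate mouse numbers from that yield and the variation between animals.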